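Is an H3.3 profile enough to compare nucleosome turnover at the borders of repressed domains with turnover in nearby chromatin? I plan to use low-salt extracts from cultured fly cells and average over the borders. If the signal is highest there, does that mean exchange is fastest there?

Call the peak H3.3 enrichment, and assess turnover by metabolic labeling of new histones in the same cell type, with nucleosome density plotted alongside. Abundance reflects both arrival and removal, so it isn't a rate. In Drosophila S2 cells, average low-salt H3.3 peaks where labeling dips at dCTCF-bound H3K27me3 borders and several other border classes, although both rise at GAGA factor sites. This isn't established for other lines, so compare the two averages in yours, grouping borders by bound protein. Where only H3.3 rises, leave it out of your turnover argument.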